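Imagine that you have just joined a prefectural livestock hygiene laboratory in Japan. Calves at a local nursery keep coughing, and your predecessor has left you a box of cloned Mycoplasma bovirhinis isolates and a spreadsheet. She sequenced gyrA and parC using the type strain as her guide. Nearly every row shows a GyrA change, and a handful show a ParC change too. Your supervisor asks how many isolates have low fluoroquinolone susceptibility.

You will be tempted to count that handful, but the real number could be about double. Most Japanese isolates have another gene, parC′, usually in addition to parC. The proteins match at only about three positions in four, and the substitution we care about often sits in ParC′ alone. Your predecessor had no warning, because her primers found ordinary parC and read it correctly.

So what do you do? First, search field genomes with ParC, using tblastn and genetic code 4, and keep the divergent hits that aren't GyrA. Next, give gyrA, parC and parC′ their own primer pairs, each yielding 450–550 bp across the resistance-determining region. Put the 3′ ends on flanking bases that distinguish the homologs. Then run all three on every isolate. If neither homolog amplifies, the test is invalid.

Now count isolates with a GyrA Ser83 change plus a Ser80 change in either homolog, using E. coli numbering. Predict higher susceptibility only when every homolog present is wild type. This rule comes from association within one country, so test a subset by agar dilution, especially those that parC′ alone brought to light.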